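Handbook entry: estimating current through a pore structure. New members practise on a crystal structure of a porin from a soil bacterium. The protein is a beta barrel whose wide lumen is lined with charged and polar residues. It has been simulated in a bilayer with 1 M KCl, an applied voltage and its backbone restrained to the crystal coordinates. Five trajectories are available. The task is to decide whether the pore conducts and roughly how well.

1. Check the lining first. Backbone restraints can make a closed channel look open when they stop helices around a hydrophobic cavity from moving together and expelling water. This stiff, polar barrel has no such cavity, so use the restrained runs as they are.
2. Count complete net crossings for each ion species, because ions that turn back transfer no net charge.
3. Divide the total charge transferred by the elapsed time to obtain the current.
4. Report the mean and spread across runs, since crossings are random. Read sustained current as conduction.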